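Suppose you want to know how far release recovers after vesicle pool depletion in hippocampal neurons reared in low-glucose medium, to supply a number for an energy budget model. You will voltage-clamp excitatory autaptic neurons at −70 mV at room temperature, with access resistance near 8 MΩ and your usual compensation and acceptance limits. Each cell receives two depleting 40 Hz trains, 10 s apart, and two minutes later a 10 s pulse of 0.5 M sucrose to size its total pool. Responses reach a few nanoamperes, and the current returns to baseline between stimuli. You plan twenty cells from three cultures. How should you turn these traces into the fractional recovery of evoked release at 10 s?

Each cell gives you a rested train, a second train after 10 s of recovery, and a sucrose response. You want to know how much evoked release has come back, so the numerator and denominator should measure the same thing before and after depletion.

Sucrose looks attractive as a denominator because it sizes the total pool. However, it draws on vesicles that action potentials may not reach, so even a fully recovered cell could appear incomplete. The natural comparison is between the opening responses of the two trains.

Could peak amplitudes mislead you? They would if asynchronous release built up a large standing current, but your traces return to baseline between stimuli. Receptor desensitization should have cleared well within 10 s. Lingering enhancement of release probability could make the response recover ahead of the pool, but that is part of evoked release, which is what you asked about. Extrapolating cumulative amplitudes would add assumptions about refilling to answer a different question.

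Now consider the clamp. A 3 nA current through 8 MΩ would lose 24 mV uncompensated, which sounds alarming. Assuming about 75% compensation, the error is 6 mV out of roughly 70 mV of driving force. Both responses are compressed similarly, so a true ratio of 0.80 would read about 0.81. That is unlikely to matter beside the variation between cells, and it does not justify correcting every trace.

Low glucose might slow recovery, but that is the biology you want to capture, so poorly recovering cells that meet your acceptance limits should stay in.

For each cell, then, divide the first EPSC peak of the second train by the first EPSC peak of the first train, measuring each from its preceding baseline and leaving sucrose out. Average the twenty ratios, and show the three culture means as a check that one preparation is not driving the result. I am confident this gives your model a sound value for evoked recovery at 10 s at room temperature.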